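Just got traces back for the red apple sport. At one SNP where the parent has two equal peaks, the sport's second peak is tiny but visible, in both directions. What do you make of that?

My best bet is that the sport is a chimera, with one allele lost or changed in some cell layers and retained in another. Apple sports are often periclinal chimeras, and because most leaf DNA comes from the inner layers, an allele remaining only in the epidermis would give a small peak. Seeing it in both directions argues against sequencing noise, although both reads could share a PCR bias or a little contaminating DNA.

I would repeat the PCR on fresh extracts of sport and parent, adding a second primer pair outside the first.

- If the peaks become equal, the original result was probably amplification bias.
- If the small peak disappears, suspect contamination of a sample that has lost the allele outright.
- If the imbalance persists, compare thin peel, leaf and scraped young wood, which contain different proportions of the layers. A shifting ratio supports chimerism. Avoid roots on a grafted tree, since they belong to the rootstock.

Look now at any other heterozygous sites in those traces. If they are skewed too, a deletion or longer loss of heterozygosity is likelier, whereas balanced neighbours point to a single base change.

Amplicon sequencing will measure the ratio, and digital PCR can test for copy loss. Even a real difference may have nothing to do with the red colour.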